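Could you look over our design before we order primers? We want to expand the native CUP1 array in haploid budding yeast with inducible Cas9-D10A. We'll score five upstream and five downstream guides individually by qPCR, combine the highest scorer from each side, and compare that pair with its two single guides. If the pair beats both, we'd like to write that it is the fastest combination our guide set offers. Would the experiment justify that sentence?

It would justify saying that the pair beats its members, but not that it is your fastest. At native CUP1, two strong guides can pass your test while a strong guide with a moderate partner expands the array two to three times as fast. Your design would discard that partner before trying it.

1. Keep the individual screen, and retain the low scorers. A nearly inactive guide can roughly double a strong partner's effect.
2. Combine your best guide with the opposite side's winner and with two weaker guides from that side. Include a moderate one, around 0.15–0.21 copies per generation, if available.
3. Run these together with each single guide and a non-targeting control in the finished strain, inducing triplicates for three days.
4. Calculate (final copies − initial copies) ÷ generations, and rank the pairs by that number.

Credit any advantage to the particular pair, since swapping partners changes sequence and nick position along with strength. Take the winner forward, and describe it as the fastest of the pairs you tested.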